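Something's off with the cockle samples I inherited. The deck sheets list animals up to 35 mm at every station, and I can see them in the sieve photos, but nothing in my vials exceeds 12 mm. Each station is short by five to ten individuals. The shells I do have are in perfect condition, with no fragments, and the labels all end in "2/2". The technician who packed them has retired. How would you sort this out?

The large cockles were probably packed separately, in containers labelled "1/2". A 35 mm shell won't fit a small vial, and the clean size cutoff and lack of fragments point to deliberate sorting.

1. Compare one station's shortfall with the number of animals over 12 mm on its deck sheet or photo. A match confirms a split by size.
2. Search for jars or bags with the same station codes in the wet store, freezers and dry collection. Larger containers often end up on different shelves.
3. Check loan records, notebooks and spreadsheets. Large cockles are often taken for ageing, biomass or contaminant analysis, so their measurements may survive even if the animals don't.
4. Ask the project lead or send the technician a photo of a label. This may be the quickest route of all.

If nothing turns up, use the deck sheets for counts and recover the missing lengths from the sheets or photos. ImageJ works well, with a ruler or the known sieve diameter for scale. Check the method against some small shells you still have, and flag which lengths came from photographs.

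Until then, avoid calculating size distributions or biomass from the vials alone, since the missing animals could account for most of the weight.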